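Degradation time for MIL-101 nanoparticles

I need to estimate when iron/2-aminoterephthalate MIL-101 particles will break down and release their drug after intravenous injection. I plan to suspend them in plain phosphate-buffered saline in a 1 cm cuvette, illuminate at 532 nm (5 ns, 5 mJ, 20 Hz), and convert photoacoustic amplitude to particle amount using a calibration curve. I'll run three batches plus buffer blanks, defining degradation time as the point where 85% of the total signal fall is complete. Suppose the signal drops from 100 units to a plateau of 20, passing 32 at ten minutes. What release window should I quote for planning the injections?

Your arithmetic gives ten minutes, since the total fall is 80 units and 85% of that brings you to 32. The question is whether that time transfers to blood.

PBS works as a stand-in for plasma when a carrier, such as a hydrolysing polyester, responds mainly to water, pH and salt. It relies on the buffer being a bystander. Here phosphate is a reactant, displacing aminoterephthalate from the iron. PBS contains about 10 mM phosphate, against roughly 1 mM in plasma, and it lacks the proteins that coat injected particles within seconds to minutes and can hinder that attack. Even a two- or threefold slowing would upset your schedule, and the phosphate difference alone could give that much or more. Plasma citrate and transferrin can pull the other way, and circulating phosphate is replenished, so you cannot simply multiply by ten.

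The readout has its own assumption, that signal follows particle amount as it does for a stable absorber. Your framework changes chemically, probably leaving iron phosphate residues that may explain the plateau. A calibration made with intact particles therefore tracks loss of the original absorber only approximately. Drug could leave the pores before collapse or stay adsorbed to the residue, so even the correct breakdown time need not be the release time.

I would quote ten minutes only as the time for 85% of the photoacoustic change in PBS, and would not plan injections around it. Breakdown in blood will probably be slower, plausibly taking hours, but the release window needs measuring. Incubate drug-loaded particles in serum or heparinised plasma at 37 °C at the expected blood concentration, avoiding citrate and EDTA, and sample from a few minutes to 24 hours. Separate the particles and assay released drug, including the protein-bound fraction, alongside the photoacoustic signal. Use that curve for planning, bearing in mind that liver and spleen may capture the particles before release finishes.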